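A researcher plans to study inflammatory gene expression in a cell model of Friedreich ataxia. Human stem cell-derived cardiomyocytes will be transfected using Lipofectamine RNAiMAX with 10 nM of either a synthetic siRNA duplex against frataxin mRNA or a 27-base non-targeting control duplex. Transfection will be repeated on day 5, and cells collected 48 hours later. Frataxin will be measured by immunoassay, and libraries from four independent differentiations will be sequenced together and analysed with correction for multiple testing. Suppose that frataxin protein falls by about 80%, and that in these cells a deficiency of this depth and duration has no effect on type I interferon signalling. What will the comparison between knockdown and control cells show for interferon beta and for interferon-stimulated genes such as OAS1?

The straightforward expectation is that frataxin will fall while interferon beta and interferon-stimulated genes stay at control levels. If this degree of deficiency does not affect the pathway, the knockdown has no biological route to inducing them.

The transfected RNA could provide another route, because cells can recognise duplex RNA as foreign. To create a false frataxin effect, however, the targeting duplex would have to stimulate appreciably more than the control. Both groups receive the same lipid, RNA concentration and schedule, so any general response to transfection largely cancels.

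A difference in sequence or structure is the remaining possibility. Sequence-dependent recognition of siRNA occurs mainly through TLR7 and TLR8, which are prominent in immune cells and poorly expressed in cardiomyocytes. Cytoplasmic sensors respond best to 5′ triphosphate ends or long double-stranded RNA, and ordinary synthetic siRNAs have neither. A 27-base duplex can be somewhat more stimulatory than a 21-base one, depending on its ends, but here the control is already that length, so length gives no reason to expect extra induction in the knockdown. The 10 nM dose is also modest. A substantial response specific to the frataxin duplex is therefore unlikely.

The straightforward expectation holds. Interferon beta transcripts will probably be very low or undetectable in both groups, and may be removed by the low-count filter. OAS1 and related genes such as MX1, IFIT1 and ISG15 should show fold changes near one, with some scatter among the four differentiations but no coordinated, significant increase after correction for multiple testing. Frataxin mRNA will be clearly reduced, consistent with the roughly 80% loss of protein, and other genes may respond to that loss, but the comparison should show no type I interferon signature.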